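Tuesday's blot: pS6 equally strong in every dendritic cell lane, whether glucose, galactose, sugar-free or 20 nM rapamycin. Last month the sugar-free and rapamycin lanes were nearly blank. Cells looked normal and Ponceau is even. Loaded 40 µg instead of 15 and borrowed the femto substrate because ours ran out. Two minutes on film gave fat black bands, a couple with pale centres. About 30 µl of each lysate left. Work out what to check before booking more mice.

My best bet is that I saturated the detection. I loaded nearly three times the protein and used a far more sensitive substrate, and pale centres are typical of HRP exhausting the substrate locally. Even residual pS6 could turn film black that way. Rapamycin and starvation failing together also points to the blot, so the mice can wait.

1. Today I'll wash the membrane in TBST, add ordinary ECL and take exposures from one second to a minute, ideally on a digital imager with saturation flagged. If only femto is available, I'll use the shortest exposures. If the differences return, that's my answer. Equal bands won't settle it, because the membrane is still overloaded.

2. Next I'll rerun 10 to 15 µg with standard ECL and last month's antibody dilutions, keeping enough lysate for another gel. Half and quarter loads of the glucose sample will show whether the signal is linear, and last month's lysates would be ideal controls if any remain. With femto, I'd load about 5 µg and dilute the secondary to around 1:100,000.

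3. I'll cut that membrane near 50 kDa and probe the top for pS6K Thr389, a more direct mTORC1 readout, with total S6 and S6K on duplicate lanes.

4. If the lanes are still equal in the linear range, I'll suspect the treatments. Rapamycin at 20 nM should abolish Thr389 phosphorylation, so that lane is the test. Loss of pS6K with lingering pS6 suggests too short a treatment. If both persist, I'll check my notes for a dosing or labelling slip, then compare old and fresh rapamycin for an hour on a spare cell line. If only starvation failed, I'll check that I used glucose-free base and dialysed serum.

Strong pS6 in galactose is probably real, since activated dendritic cells respire enough in it to keep AMPK off and mTORC1 on, so I won't count that as a failure. Once the rapamycin and sugar-free lanes drop again, Tuesday's experiment is usable and I only need mice for the planned repeats.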